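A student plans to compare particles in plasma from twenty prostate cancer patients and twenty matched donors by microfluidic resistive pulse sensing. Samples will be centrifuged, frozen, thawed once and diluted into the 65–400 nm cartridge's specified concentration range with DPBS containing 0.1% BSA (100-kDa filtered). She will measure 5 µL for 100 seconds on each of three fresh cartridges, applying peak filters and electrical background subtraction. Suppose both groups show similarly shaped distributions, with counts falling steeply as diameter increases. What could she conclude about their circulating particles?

A particle in this plasma is first spun, frozen and thawed. Some vesicles may rupture, and residual platelets may shed fragments, but one cycle should leave most small particles intact. It then enters isotonic buffer, where it feels little osmotic stress and albumin limits its adsorption while it waits.

At the pore, it could cross alongside a neighbour and register as one larger particle. Within the specified concentration range, however, transits are brief relative to the gaps between them, so it almost always crosses alone. Filtered diluent, peak filters and background subtraction limit false counts. Any remainder would chiefly affect sizes near 65 nm, and would have to rival the plasma counts to create the whole curve.

Its pulse reports volume without revealing identity. In plasma, it is more likely to be a lipoprotein than a vesicle, and very unlikely to come from a tumour.

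She can reasonably conclude that both groups have similar overall size distributions across the measurable range, with small particles greatly outnumbering large ones. Comparing abundance requires dilution-corrected concentrations, and similar shapes leave open differences in composition or in rare tumour-derived vesicles.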